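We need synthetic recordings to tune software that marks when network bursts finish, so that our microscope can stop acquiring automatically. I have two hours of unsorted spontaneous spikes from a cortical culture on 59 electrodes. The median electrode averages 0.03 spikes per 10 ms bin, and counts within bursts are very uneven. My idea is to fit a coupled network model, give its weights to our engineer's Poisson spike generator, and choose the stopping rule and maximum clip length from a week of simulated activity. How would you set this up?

Both settings depend on how simulated bursts end, so the generator must use the count distribution you fit. In this kind of model, negative-binomial noise appears to be a major cause of termination. Its variance, λ + λ²/r for mean λ and shape r, departs from Poisson mainly during bursts. Once activity saturates, high counts add little, but a string of zeros can shut it down.

Passing only the weights to a Poisson generator should give plentiful, overlong bursts and inflate your clip length. Fitting under Poisson instead will probably give very few bursts.

1. Model each electrode's mean as λ = λmax/(1 + exp(−H))^γ, with H equal to bias plus filtered spikes minus adaptation. Fit λmax and γ. An exponential output is unlikely to burst properly.
2. Use a negative-binomial likelihood, fixing r near the mean count that separates quiet from bursting. Five times your median electrode's mean gives a starting value of 0.15.
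3. Replace self-history filters with adaptation variables following c ← c(1 − dt/τ) + S·dt/τ, where S is the spike count. Fit about five timescales and gains shared across electrodes. These provide refractoriness after bursts and larger bursts after longer pauses.
4. Run the model on its own output and check burst durations, sizes, intervals and activation order against your data. Good prediction of the next bin does not show that it can burst.
5. Most importantly, have your engineer draw g from Gamma(shape r, scale 1/r) separately for each electrode in each bin, and feed gλ to the Poisson generator. That recovers the fitted distribution exactly. Repeat step 4 there.
6. Tune your software on the simulations, then confirm it on real bursts held out from fitting.

Support for this mechanism is limited and qualitative, so there is no correction factor for the lengthening. If step 5 is impossible, simulate both samplers offline and report how far your settings move.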